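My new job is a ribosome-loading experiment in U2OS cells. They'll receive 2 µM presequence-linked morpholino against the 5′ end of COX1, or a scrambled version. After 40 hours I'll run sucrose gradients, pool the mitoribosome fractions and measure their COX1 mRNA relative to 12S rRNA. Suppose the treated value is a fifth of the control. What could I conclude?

I'd be counting molecules in one compartment and inferring how readily they enter it. That requires a steady total, and an RNA kept from its work may not stay at its usual level. My ribosome fractions could hold less COX1 message simply because the cells do. The 12S reference corrects only for ribosome recovery, so claiming a fivefold loading defect could be a serious overstatement.

In cultured human cells this kind of non-cleaving block can deplete COX1 mRNA fast and substantially. Lost translation is the suggested reason, but labs disagree about whether ribosome inhibitors do the same, so I can't borrow a correction factor. I must measure it in U2OS.

I'll save input RNA from every lysate, add a harvest at a few hours, and confirm the block by labeling new mitochondrial proteins under emetine. Then I'll divide the bound fold change by the input fold change. If input stays at 1, my 0.2 means fivefold less ribosome association per message. If input falls to 0.4, I should report only a twofold defect.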